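Dear colleague,

Seeing poorly cut DNA from a thick slice of fixed tissue, you might hastily decide that the restriction enzyme had gone off. Yet MboI, used in mapping chromosome contacts, can fail there and work well in sections of about 10 µm. It possibly just struggles to diffuse through the extra material.

You might equally decide that dim cells deep in a stained flatworm hold little of the RNA being probed. A clearing solution brightens them, perhaps by extracting lipids and loosening tissue. Both readings improve when the specimen is made more accessible, with no change to the detecting reagent.

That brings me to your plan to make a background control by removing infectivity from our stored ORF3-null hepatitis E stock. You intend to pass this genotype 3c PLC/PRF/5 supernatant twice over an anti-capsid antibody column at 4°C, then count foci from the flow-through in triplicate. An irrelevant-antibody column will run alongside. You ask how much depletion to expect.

Your column, too, can act only on what it touches, and material tucked behind another layer will seem unresponsive. The antibody takes the place of the enzyme or probe, the capsid that of the nucleic acid, and a membrane that of the tissue. I expect little specific depletion, which might tempt you to throw out a good antibody.

It is easy to suppose that virus without ORF3 has no membrane. PLC/PRF/5 cells, however, release it at roughly wild-type RNA levels, quasi-enveloped and hidden from anti-capsid antibodies. That is established for neutralization, though your column needs its own comparison.

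Neither slicing nor tissue clearing suits a particle, so strip it just as we do wild type. Add one part 10% sodium deoxycholate to nine parts supernatant, leave it for 2 hours at 37°C, and ultrafilter at 50 kDa. Make sure that processed medium doesn't harm your cells. Then run treated and mock-treated samples, comparing each flow-through with its own input. The stripped one should be depleted far more.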